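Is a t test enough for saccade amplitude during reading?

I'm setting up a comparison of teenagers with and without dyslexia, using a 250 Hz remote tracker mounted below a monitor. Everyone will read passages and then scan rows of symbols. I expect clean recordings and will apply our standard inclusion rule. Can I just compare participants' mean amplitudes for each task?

That depends on whether the groups lose similar amounts of data in similar patterns, which your inclusion rule won't tell you. For children with and without ADHD searching in a 90 Hz VR headset, accounting for unequal loss can leave a saccade difference inconclusive although most recordings are about 99% complete or better. Your readers and tracker fall outside that established case, so check them directly.

Compare percent invalid samples between groups, separately for passages and symbols. Where amounts and patterns match, keep your t test. Where loss differs, run these with one row per teenager:

`amplitude ~ group`

`amplitude ~ group + percent_invalid`

Keep the second model even if the loss term is nonsignificant or reading difficulty causes the loss. It is a sensitivity analysis, with no demonstrated advantage in accuracy.

Show both group coefficients and their confidence intervals. A stable result survives adjustment for total loss, though that says nothing about gap timing. If the effect drops substantially or becomes inconclusive, or the groups share no range of loss, describe it as entangled with tracking quality and leave out any claim that the tracker created it.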